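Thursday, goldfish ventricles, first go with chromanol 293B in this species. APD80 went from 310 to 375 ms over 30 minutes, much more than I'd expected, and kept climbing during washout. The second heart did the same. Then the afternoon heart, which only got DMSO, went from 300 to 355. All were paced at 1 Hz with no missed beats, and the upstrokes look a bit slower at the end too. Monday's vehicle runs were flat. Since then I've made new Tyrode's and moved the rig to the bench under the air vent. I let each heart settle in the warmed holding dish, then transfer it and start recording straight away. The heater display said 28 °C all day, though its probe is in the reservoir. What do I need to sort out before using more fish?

Sort out the temperature at the heart first. My best bet is that each one cooled after leaving the warm dish, with the vent chilling the chamber and tubing while the reservoir stayed at 28 °C. Cooling lengthens APD and slows the upstroke. Vehicle gave 18% prolongation against 21% with drug, so Thursday's runs can't be read as a chromanol effect.

You can test this without a fish. Put a fine thermocouple where the heart sits and log it for 45 minutes at your usual flow, comparing it with the holding dish. If it's cooler, move or shield the rig, shorten and insulate the tubing, and ideally add an inline heater. Aim to stay within 0.5 °C of target, including during solution switches.

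If the temperature holds, suspect the new Tyrode's. Remake it, checking potassium, calcium, osmolality and pH at 28 °C. Either way, let hearts equilibrate in the recording chamber, paced, for 20 to 30 minutes, and start only when APD80 changes by less than about 2% over ten minutes.

Make the next heart a full-length vehicle run, and return to chromanol once that's flat. If it still drifts, check oxygenation and go back to Monday's bench.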